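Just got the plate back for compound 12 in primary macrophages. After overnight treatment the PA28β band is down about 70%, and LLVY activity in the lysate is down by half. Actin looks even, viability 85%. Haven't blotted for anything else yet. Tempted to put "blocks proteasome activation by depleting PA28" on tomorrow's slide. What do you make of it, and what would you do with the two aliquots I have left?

I'd hold off on that wording. In mouse macrophages, even complete PA28 loss can leave LLVY cleavage nearly unchanged, perhaps because 19S-capped proteasomes supply most of the signal. Losing half your activity therefore suggests an additional defect. That insensitivity applies to gradient fractions and may not hold in every lab or in crude lysate, where PA28's contribution depends strongly on the buffer, so check it with PA28 knockout or knockdown cells in your assay. For tomorrow, I'd write "Compound 12 lowers PA28β protein and lysate LLVY activity", marked as one experiment.

My first suspicion is a broader fall in the immunoproteasome program. PA28α, PA28β, LMP7 and LMP2 are all interferon inducible, so damping tonic interferon signaling could lower them together, though LMP7 loss needn't lower LLVY cleavage if β5 replaces it. For the activity drop, also suspect direct proteasome inhibition by the compound or fewer cores. General stress is less likely with even actin, though compare that 85% viability with vehicle.

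I'd use the first aliquot for one blot alongside vehicle, with a total protein stain. Prioritize PA28α, LMP7 and a core alpha subunit, then add β5, STAT1 and K48 ubiquitin if you can. Several of these run close together, so split the sample across lanes rather than relying on cutting the membrane. Lower LMP7 and STAT1 suggest the interferon explanation, lower alpha subunits mean fewer cores, and PA28 falling alone supports selective depletion but leaves the activity drop unexplained. Ubiquitin buildup would point toward impaired 26S function.

Keep the second native, thaw it once, and measure LLVY cleavage in treated and vehicle lysates alone, with purified PA28αβ, and separately with 0.02% SDS, including epoxomicin controls. If added PA28 brings both to the same rate, the cores are competent, but activating free 20S could also be masking a 26S defect. A gap that survives both activators suggests fewer or inhibited cores. Without purified PA28, the SDS comparison is still a useful rough check.

The quickest test costs neither aliquot: add compound 12 to vehicle lysate for 30 minutes and assay it, with a free AMC well to catch quenching. A drop without quenching means direct inhibition. On the next cells, run a dose and time course with Psme1, Psme2, Psmb8 and Isg15 qPCR to see what falls first.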